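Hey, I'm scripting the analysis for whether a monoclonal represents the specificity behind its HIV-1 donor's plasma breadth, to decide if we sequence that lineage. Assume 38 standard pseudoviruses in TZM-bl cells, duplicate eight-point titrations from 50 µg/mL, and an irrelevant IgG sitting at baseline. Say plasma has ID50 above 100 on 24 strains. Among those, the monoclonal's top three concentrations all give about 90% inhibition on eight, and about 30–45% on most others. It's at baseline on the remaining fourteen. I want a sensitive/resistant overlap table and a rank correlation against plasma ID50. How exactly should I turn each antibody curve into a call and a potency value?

The usual script would call a strain sensitive if inhibition crosses 50% and otherwise record IC50 above 50 µg/mL. That gives eight sensitive strains and pools the partial curves with the fourteen at baseline. Yet 30 to 45% across three concentrations is a plateau, and with irrelevant IgG flat and the plasma-negative strains untouched, it is unlikely to be noise or toxicity. The antibody probably saturates a susceptible fraction of virions, perhaps because Env glycosylation varies. The cutoff would discard the very pattern that matches the plasma, and could reject a lineage whose other members neutralize more completely.

So I would make the call from reproducible inhibition. A strain is sensitive if the mean of its top three concentrations, in each duplicate, exceeds both 20% and the irrelevant IgG mean plus three standard deviations. The 20% floor is my judgment, to be fixed in advance. Sensitive strains plateauing below 50% get a partial label but count as sensitive in the overlap table.

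For potency, I would fit a logistic curve with the bottom fixed at zero and the top free up to 100%, and take the concentration giving half of that curve's own maximum. I would report this relative EC50 beside the plateau, censoring any midpoint below the lowest dilution. Resistant strains get no fit and tie as weakest. Spearman correlation against plasma ID50 should then be negative if they agree, and I would also compute it within the 24 plasma-sensitive strains so shared negatives cannot carry it.

I expect this to show substantial overlap, and am fairly confident it would justify sequencing, although this antibody alone cannot explain plasma titres on strains it never inhibits by half. Script the calls against background and the potencies against each fitted plateau.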